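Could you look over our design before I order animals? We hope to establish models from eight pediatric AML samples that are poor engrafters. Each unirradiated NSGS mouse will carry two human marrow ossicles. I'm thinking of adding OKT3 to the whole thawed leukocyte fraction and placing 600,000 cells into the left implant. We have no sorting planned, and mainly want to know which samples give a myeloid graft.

Injecting the implant is nearly everyone's first choice, since it puts reluctant cells right in their niche. With your samples and host, though, expect T cells to grow out from something like four of the eight despite OKT3. Graft-versus-host disease may then force you to cull before the leukemia is established. The antibody exposure might be inadequate locally, but that is conjecture, and a larger dose is not a proven fix in ossicles.

Change the route instead. Let the implants mature for 6–8 weeks. Add 0.6 µg OKT3 per 600,000 cells, wait 15–30 minutes, and inject them unwashed into the tail vein. This keeps T cells under control and engrafts around half of difficult samples. Watch body weight, and assess ossicles separately from marrow at week 24, even if the blood stays negative.

Other groups' results are mixed, so order eight extra mice. Give one T-cell-rich preparation to four by each route, check blood CD3 fortnightly, and compare the ossicle grafts. Build your eight models by intravenous injection.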